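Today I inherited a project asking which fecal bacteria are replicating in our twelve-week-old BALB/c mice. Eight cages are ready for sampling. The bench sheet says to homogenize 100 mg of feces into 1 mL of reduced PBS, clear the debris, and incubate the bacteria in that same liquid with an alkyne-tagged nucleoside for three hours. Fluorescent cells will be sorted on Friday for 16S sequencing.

The only food in that tube is roughly tenfold-diluted fecal liquid. I should expect virtually no labeling, probably because the cells cannot replicate there. I will save the supernatant, add an equal volume of reduced BHI with hemin, and give washed cells 20 µM EdU in it for three hours, anaerobically at 37°C. That should label much like pure broth. The supporting evidence is limited, so before Friday I will check it alongside pure-broth and clicked no-EdU tubes. My conclusions will concern which bacteria can replicate in this mixture, leaving their replication inside the mice unresolved.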